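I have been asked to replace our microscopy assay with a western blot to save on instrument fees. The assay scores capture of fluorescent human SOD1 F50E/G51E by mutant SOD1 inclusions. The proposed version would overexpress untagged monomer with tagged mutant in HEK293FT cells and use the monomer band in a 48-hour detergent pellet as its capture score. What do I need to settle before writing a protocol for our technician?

I can't carry the negative control across. The fluorescent human monomer looks soluble, but the untagged protein, overexpressed alone, pellets about as much as A4V by 48 hours. That might reflect the missing dimer contact or sensitivity to extraction; either way, the blot would report capture with no mutant present.

My pilot must therefore fractionate the exact new construct alone, next to wild type and A4V, using our cells, dose, detergent and timing. I'll compare pellet-to-supernatant ratios over three repeats. Our images can't stand in for those lanes.

I'll include lower DNA doses in case one brings the monomer near wild type. If one does, a rise with mutant at matched total DNA can be scored as induced insolubility.

Otherwise I need samples with and without mutant at 24 and 48 hours, plus independent evidence of association. A standard blank won't do, as co-expression with G85R lowers both proteins' insoluble amounts early, though both pellet later.

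I'll budget for the pilot and keep our microscope bookings until the blot passes it.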